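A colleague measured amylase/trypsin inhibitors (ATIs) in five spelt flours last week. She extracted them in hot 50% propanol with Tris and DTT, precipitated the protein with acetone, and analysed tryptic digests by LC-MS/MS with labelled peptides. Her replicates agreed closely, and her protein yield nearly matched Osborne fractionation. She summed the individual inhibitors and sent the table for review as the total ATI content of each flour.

These totals are probably low. Agreement between replicates shows precision, while the protein yield mainly shows that gluten dissolved. Neither establishes recovery of a small, salt-soluble fraction. Compared with plain ammonium bicarbonate, her preparation tends to miss part of the 0.19, 0.53 and amylase/subtilisin inhibitor (WASI), while doing no better for CM2, CM16 or CM17. Peptide standards cannot repair that loss, and a single multiplier would ignore differences in composition.

She should give fresh 50 mg portions two 30-minute extractions at room temperature, each in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. The pooled, vacuum-dried supernatants then go into equal volumes of Tris (pH 8.5) and 1-propanol with labelled peptides, followed by reduction, alkylation, drying and overnight trypsin digestion.

Experience elsewhere is mixed, so she should confirm the difference on her spelt with replicates of both preparations, paying most attention to the dimeric 0.19 and 0.53. If she needs gluten from the same extract, her original procedure is defensible, provided the table flags its ATI totals as likely underestimates.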